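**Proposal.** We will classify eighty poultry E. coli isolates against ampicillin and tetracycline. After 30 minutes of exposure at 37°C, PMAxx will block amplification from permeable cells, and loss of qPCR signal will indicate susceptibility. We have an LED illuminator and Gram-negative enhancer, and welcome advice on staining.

**Review.** Your treatments could affect the reporting step, dye entry, separately from survival. Such side effects pass for the response being sought. Yeast pheromone, for instance, brightens reporters whatever their promoter, by an unknown mechanism, mimicking gene induction.

Here, excess entry mimics susceptibility, and too little mimics resistance. On limited evidence, both occur. With enhancer, ampicillin can silence resistant cells, perhaps through wall stress, while live and heat-killed controls behave normally. Without enhancer, tetracycline-susceptible cells keep their signal.

Please choose conditions per drug. Test known resistant and susceptible strains, exposed and unexposed, with no dye, 25 µM PMAxx, and dye plus 1× enhancer. Adopt whichever silences only the exposed susceptible strain, probably dye alone for ampicillin and added enhancer for tetracycline. Include both exposed strains in every run.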